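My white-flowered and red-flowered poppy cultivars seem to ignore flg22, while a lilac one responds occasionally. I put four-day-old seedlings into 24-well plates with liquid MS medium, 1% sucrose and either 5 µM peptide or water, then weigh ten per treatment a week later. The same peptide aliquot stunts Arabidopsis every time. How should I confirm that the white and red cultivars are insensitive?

Rerun all three in sucrose-free liquid MS, because your sugar may be masking their response. Arabidopsis responds even in 1% sucrose, so it cannot vouch for your medium.

The evidence is still slim, so keep a parallel 1% set, otherwise handled identically, and run everything at least twice. For each cultivar, medium and run, calculate 100 × (1 − mean flg22 weight / mean water weight). Responsive poppies should end up about a quarter lighter without sugar. If white and red do, they are sensitive, and you should use sucrose-free treatment medium from now on.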